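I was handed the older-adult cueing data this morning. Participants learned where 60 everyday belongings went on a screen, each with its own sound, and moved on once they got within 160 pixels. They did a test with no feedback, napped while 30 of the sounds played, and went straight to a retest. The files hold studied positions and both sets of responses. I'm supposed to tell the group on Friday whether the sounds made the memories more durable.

A quick comparison of distances from the studied positions could have me announcing that the sounds did little when they actually held memories steady. With that much slack in training, someone could settle on a spot 60 pixels from where the keys belong, and the jingle would presumably reactivate that spot. If the keys instead wandered 25 pixels sideways, they would be 65 off, and I'd log just 5 pixels of loss. A baseline covariate wouldn't help, since it says nothing about which way the person was wrong.

What I most need, then, is how far each response moved from the person's own earlier one. Calling the pre-nap response (x1, y1), the retest (x2, y2) and the studied position (xs, ys), I'll compute:

drift = sqrt((x2 − x1)² + (y2 − y1)²)

error = sqrt((x2 − xs)² + (y2 − ys)²)

I'm recording drift as primary and error as secondary today, before seeing results.

A guess can't serve as a starting point, so I'll first cut items with pre-nap errors over two standard deviations above that person's mean, then match the cued and uncued sets on pre-nap error.

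Are the offsets really remembered? With condition labels hidden, I should find mean drift below mean error in most people. If I don't, I may be anchoring on response noise, and I'll switch to error before unblinding.

Next I'll take each person's mean uncued drift minus mean cued drift and test against zero. Positive would mean stabilization.

A few wild placements could sway those means. I'll fit a two-dimensional Gaussian centered on the reference point plus a uniform component at 1/screen area, pooling people if trials run short. Responses likelier to belong to the Gaussian count as remembered, and I'll compare cued and uncued rates under both reference points.

Friday's slides get both scores, because staying put doesn't make an answer right. The case for drift being more sensitive is still thin, so I won't say it is unless a direct comparison of the two effects backs me up.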